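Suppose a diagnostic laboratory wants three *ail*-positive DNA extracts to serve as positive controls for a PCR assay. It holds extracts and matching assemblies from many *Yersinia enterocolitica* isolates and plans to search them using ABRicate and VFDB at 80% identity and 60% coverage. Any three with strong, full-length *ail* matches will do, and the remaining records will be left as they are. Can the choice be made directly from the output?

Start with how a row of output arises. The program aligns reference genes with an assembly and reports matches that clear both cutoffs. A strong, full-length row therefore requires a closely matching gene in that assembly.

A missing row can arise in two ways: the gene is absent, or it is present and goes unreported. The second happens to *ail* in biotypes 2/3, 4 and 5 at these settings with one VFDB version. Claims of absence consequently need annotation and extraction, or a pipeline shown to detect carriers of the relevant lineages.

That failure only removes rows. It can shorten the list of carriers, even to nothing, but it cannot put a non-carrier on the list.

This laboratory will act only on strong, complete matches and will conclude nothing about the other isolates. It follows that every extract chosen is supported by its own alignment, whether or not other carriers were overlooked. Run the search, record the versions, cutoffs, identity and coverage, and choose directly from the qualifying hits.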